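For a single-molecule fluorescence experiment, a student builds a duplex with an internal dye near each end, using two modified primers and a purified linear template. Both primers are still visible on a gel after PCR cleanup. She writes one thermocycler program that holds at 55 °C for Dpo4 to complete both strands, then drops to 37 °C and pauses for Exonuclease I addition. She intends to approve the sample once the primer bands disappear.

**What would a quick approval get wrong?**

It would equate vanished primers with destroyed primers. At 37 °C, Dpo4 may extend some into double-stranded dimers that escape digestion.

**How should she change the run?**

She should stop after 55 °C, immediately remove polymerase and dNTPs on a column, add magnesium-containing buffer, and then digest. Her single-tube program is appropriate only when primers are undetectable beforehand.

**How can she verify the outcome?**

Since the supporting evidence is only qualitative, she should compare undigested and digested aliquots, looking for new bands below her duplex.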